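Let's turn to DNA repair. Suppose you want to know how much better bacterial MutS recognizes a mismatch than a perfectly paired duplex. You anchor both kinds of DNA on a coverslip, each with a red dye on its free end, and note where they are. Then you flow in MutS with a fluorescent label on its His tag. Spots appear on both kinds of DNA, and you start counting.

But what did each spot land on? You offered it DNA, and you also offered it a dye. If the protein's label sticks to that dye, both duplexes gain false hits, and MutS looks less selective than it is. Counting empty glass won't reveal this, because the dye sits only on DNA. Bleaching won't settle it either, because the dark product is still attached.

So you cut the dye off. Build a unique restriction site about six bases from the labeled oligonucleotide's 5′ end, well clear of where MutS sits. Map the molecules in dim light, along with beads for tracking drift. Turn off the lasers, hold the stage still, and digest. Wash thoroughly, take another picture, and throw out any position that still glows. Now add MutS and count at the coordinates you saved. Stain a spare chamber to make sure the DNA survived.

I should say that the evidence is thin: a qualitative observation with Atto633 and Atto565-Tris-NTA. Test your own pair by offering labeled protein, and then label alone, to cut and uncut matched duplexes. If cutting makes no difference, skip it.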